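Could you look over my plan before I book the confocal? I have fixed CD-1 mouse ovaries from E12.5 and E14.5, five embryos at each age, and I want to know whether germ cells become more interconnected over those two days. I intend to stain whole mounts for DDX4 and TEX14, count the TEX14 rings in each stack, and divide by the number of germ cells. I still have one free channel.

Put RacGAP in that channel and count with it. TEX14 builds up after bridges form, so expect it on only about half of them at E12.5 and about nine in ten at E14.5. Your plan could show a near doubling with no change in connectivity, as could requiring both markers.

Hide TEX14 and count RacGAP rings that join two germ cells in three dimensions. Compare those bridges per germ cell between ages. Then reveal TEX14 and report the positive fraction, patches included, as maturity. Measure it at both ages, because those expectations rest on limited evidence.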